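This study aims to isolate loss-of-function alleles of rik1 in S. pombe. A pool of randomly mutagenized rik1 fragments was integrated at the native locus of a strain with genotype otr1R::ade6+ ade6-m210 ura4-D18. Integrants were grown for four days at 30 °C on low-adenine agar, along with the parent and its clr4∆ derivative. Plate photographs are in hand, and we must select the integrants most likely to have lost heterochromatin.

Integrants will be scored conventionally, with red read as silenced, intermediate pink as partly desilenced, and faint pink to white as candidate complete loss.

That scale misleads when the endogenous allele is ade6-DN/N, because complete loss is then distinctly pink and choosing the whitest colonies passes over it. Our strain carries ade6-m210, in which clr4∆ is faint pink to nearly white. We will therefore select the palest class as usual. Because reports of these shades are mixed among laboratories, we will first check that our clr4∆ control falls in that class.

Selected integrants will be restreaked next to both controls, and rik1 will be sequenced in those whose color holds. We will not rank small shade differences within the palest class, since color serves only to enrich for candidates.

Reporter RT-qPCR will establish that silencing has been lost, and tlh RT-qPCR will show whether the defect extends to subtelomeres. An allele will be classed as abolishing heterochromatin if H3K9me2 ChIP, normalized to act1, falls to the clr4∆ background at both native dg repeats and tlh.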